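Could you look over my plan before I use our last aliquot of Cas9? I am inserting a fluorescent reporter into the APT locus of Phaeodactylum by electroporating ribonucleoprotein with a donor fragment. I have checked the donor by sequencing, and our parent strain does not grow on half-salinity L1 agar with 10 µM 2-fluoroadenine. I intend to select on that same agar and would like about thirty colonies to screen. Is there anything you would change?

Yes, I would supplement those plates with adenine at 5 µg/ml, keeping the drug at 10 µM. You should recover substantially more APT-deficient clones without losing selection. Your test shows that the agar kills the parent, but it cannot tell you how many newly edited cells will grow. Adenine is easy to dismiss because it inhibits wild type and your mutants lack the enzyme for salvaging it, but it helps regardless.

Give the cells about two days without drug to let leftover APT protein decline. Then plate everything at a few densities and wait two weeks or longer. Restreak, genotype both alleles, and check the insertion junctions, since a simple disruption also gives resistance.

There is little direct evidence on how large the improvement is, so treat one cuvette as a pilot and share it equally between supplemented and unsupplemented drug plates. For each, multiply colonies by the fraction confirmed as edited and divide by cells plated. Cells pulsed without guide should leave both media clear. Use plain agar to check viability.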